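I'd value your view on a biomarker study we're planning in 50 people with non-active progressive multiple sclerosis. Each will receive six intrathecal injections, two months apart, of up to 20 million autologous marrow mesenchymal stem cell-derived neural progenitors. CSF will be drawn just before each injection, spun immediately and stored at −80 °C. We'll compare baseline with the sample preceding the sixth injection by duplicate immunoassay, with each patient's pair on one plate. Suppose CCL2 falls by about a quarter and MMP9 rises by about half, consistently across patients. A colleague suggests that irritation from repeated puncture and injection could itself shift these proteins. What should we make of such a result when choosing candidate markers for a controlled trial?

Let's draw the timeline first. We take baseline CSF before any injection, and the comparison sample about ten months later, two months after the fifth dose. Puncture and injection can certainly bring in leukocytes and raise inflammatory proteins, including MMP9, but that response usually settles within days to a couple of weeks, and CSF turns over several times daily. To explain our result, irritation would have to persist for eight weeks in most patients. We would also expect it to raise CCL2, whereas we see a fall. Chronic arachnoid inflammation is possible, but unlikely to be so uniform, and cell counts, total protein and albumin quotient would help reveal it.

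What about the sampling needle itself? Blood contamination can add MMP9, but both samples involve a puncture, and spinning immediately removes cells before freezing. Traumatic taps should give scattered outliers, which red cell counts would flag, rather than a consistent rise.

We should also notice that each baseline spends ten months longer in the freezer, which sharing a plate doesn't correct. To manufacture a 50% rise, baseline MMP9 would have to lose about a third more of its signal than its partner. That would be a large loss for unthawed aliquots at −80 °C, and decay would not explain the higher CCL2 in the older samples. We need only match freeze-thaw histories and confirm that MMP9, which is scarce in CSF, lies within the quantifiable range.

We should therefore take both proteins forward as reasonable candidate markers of a biological response to treatment. Procedural irritation is an unlikely explanation given the interval and the opposing directions. We would not yet claim that the cells caused the changes or that either signals clinical benefit. The controlled trial can test that, ideally with saline injections and sampling on the same schedule.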